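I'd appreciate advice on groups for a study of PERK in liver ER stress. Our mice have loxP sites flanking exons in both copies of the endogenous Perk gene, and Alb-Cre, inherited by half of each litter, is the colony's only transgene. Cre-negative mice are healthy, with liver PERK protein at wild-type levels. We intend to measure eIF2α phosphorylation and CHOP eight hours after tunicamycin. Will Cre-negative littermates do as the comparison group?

Yes, use those littermates. Healthy Cre-negative mice become doubtful controls when a wild-type transgene is covering for a homozygous mutation, because it may supply too little protein for acute stress, especially with mutant protein competing. Your loxP sites are in the native gene, so your controls make normal PERK from both of their own alleles, and that concern doesn't apply.

Randomize mice of each genotype to tunicamycin or vehicle, balancing age and sex. Confirm deletion in the Cre-positive livers, collect at eight hours as intended, and test whether the treatment response differs by genotype.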